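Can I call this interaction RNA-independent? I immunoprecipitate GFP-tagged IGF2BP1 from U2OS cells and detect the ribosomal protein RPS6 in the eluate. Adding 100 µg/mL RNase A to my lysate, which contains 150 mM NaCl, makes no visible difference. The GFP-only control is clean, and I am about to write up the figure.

Unchanged bands can arise when RNA is packed too tightly for RNase to reach, as well as when proteins bind each other. High salt can expose such RNA, so repeat the digestion at 150, 450 and 600 mM NaCl, each with a no-RNase twin. After immunoprecipitation, divide RPS6/bait in each digest by RPS6/bait in its twin. A value that falls only at high salt points to a hidden RNA link. Values near one everywhere support, without proving, a protein link. If the twin also loses RPS6, that condition is uninformative, so try somewhat less salt.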